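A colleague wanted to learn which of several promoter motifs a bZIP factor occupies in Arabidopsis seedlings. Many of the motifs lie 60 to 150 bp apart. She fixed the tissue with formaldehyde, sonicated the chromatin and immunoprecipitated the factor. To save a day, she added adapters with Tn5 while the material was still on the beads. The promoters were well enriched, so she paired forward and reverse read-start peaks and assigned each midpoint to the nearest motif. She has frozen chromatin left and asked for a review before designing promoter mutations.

The enriched promoters are useful, but the motif assignments should wait for new libraries made by ligating adapters to the sonicated ends.

Peak pairing works because each recovered fragment spans the crosslink, placing its forward 5′ end left of the site and its reverse end right of it. Tn5 creates new ends, and both strands then appear on both sides. The likely reason is that the enzyme holds cut pieces together, allowing pieces without the crosslink to survive washing. It can also favor longer fragments, and its sequence preference biases the ends. Neither more enzyme nor a correction for its 9 bp duplication will restore the separation.

She should proceed as follows.

1. Sonicate consistently to short fragments, since these breaks set the resolution, and repeat the immunoprecipitation in replicate.
2. Elute, reverse the crosslinks and purify the DNA. End-repair, A-tail, attach adapters with T4 DNA ligase and index by PCR.
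3. Remove adapter dimers without losing short inserts, using a gel if needed, and sequence paired-end.
4. Plot each strand's 5′ ends around strong, isolated motifs in 200 bp and 2 kb windows. The wider view reveals shoulders.
5. Subtract background and calculate (forward ends left of the motif + reverse ends right of it)/(all ends in the window). A value near 1 means clean separation, and 0.5 means complete mixing.
6. Measure the distance d between the two lobes. Move forward ends right and reverse ends left by d/2, smooth, and take the summit.
7. Set an assignment tolerance from summit-to-motif distances and replicate agreement. Report motifs closer together than this as unresolved.

The evidence for this problem covers few factors, so she should also run step 5 on her current reads. If the strands are mixed, she can use fragment-coverage summits from those data, provided she measures their error at isolated motifs.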